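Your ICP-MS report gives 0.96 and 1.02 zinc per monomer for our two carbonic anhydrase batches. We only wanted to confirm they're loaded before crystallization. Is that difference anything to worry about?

No, both batches are fully loaded as far as the measurement can tell. Carbonic anhydrase binds one catalytic zinc per monomer, and 0.96 and 1.02 both agree with that. A 6% gap is within the usual uncertainty of these ratios, since the protein concentration alone is often uncertain by 5 to 10%.

Go ahead and set up trays with either batch. There's no need to repeat the analysis or add zinc, which can bind surface sites and change how the protein crystallizes.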